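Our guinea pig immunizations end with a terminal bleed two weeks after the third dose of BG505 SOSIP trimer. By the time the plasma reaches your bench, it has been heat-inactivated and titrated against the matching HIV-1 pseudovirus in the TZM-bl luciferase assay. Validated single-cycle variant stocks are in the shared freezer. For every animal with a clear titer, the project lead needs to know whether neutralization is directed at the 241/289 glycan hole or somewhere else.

1. Never assign the hole from P291S alone. This 289 glycan knock-in also stops antibodies to neighboring C3/V4, through either the added sugar or the lost proline. Relying on it can inflate the hole count and conceal C3/V4 responders.

2. Plate the parent beside S241N, P291S and T465N individually, because combined knock-ins obscure which change mattered.

3. Plate single removals of glycans 339, 363 and 392, plus the 357–360 and 396 mutants, to probe C3/V4 directly. When plasma runs short, prioritize 339, 357–360 and the three knock-ins.

4. Run a broadly neutralizing control to catch globally altered stocks. Reference hole antibodies should remain active on most C3/V4 mutants.

5. Compute 100 × mutant ID50 / parent ID50 so that animals are comparable. Below 50% counts as a loss. Lower that limit when replicate scatter approaches twofold.

6. Assign from the full profile, because no single mutant is specific.
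   - Write "probable hole" for 241 loss with C3/V4 mutants largely intact. Bordering fusion-peptide antibodies remain possible.
   - Write "C3-region" for 357–360 or 396 loss, which affects C3/465 antibodies too.
   - Refine that to "guinea pig-type C3/V4" if glycans 339/392 are needed and S241N is tolerated, even when P291S escapes.
   - Refine it to "probable C3/465" if T465N escapes while the other knock-ins are largely tolerated. T465N is untested on guinea pig C3/V4 antibodies and also impairs some V1 and interface antibodies.
   - Score 241 and C3/V4 losses separately when both occur, since plasma can hold several responses.
   - Write "P291S-sensitive, epitope unresolved" if nothing else changes.

7. Confirm your calls, since the evidence behind step 1 is narrow. True glycan dependence should give escape with both the asparagine mutant and the serine or threonine mutant. Test whether the transplanted residues sensitize a related resistant strain, and compare monoclonal footprints with references by negative-stain microscopy. Fab competition, run both ways, only corroborates, because antibodies can compete without clashing.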